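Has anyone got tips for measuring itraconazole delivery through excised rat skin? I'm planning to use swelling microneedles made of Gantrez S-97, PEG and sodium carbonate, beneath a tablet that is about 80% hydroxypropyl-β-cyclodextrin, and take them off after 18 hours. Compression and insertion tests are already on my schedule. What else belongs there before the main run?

Test the gel and your actual tablet together for all 18 hours, in rat skin over 37 °C buffer. Run about five arrays, plus five under glucose, remove them identically, and count lost tips and buried fragments microscopically. Your gel passes dry tests yet sheds tips under tablets this rich in that cyclodextrin. That is established for olanzapine in excised pig skin at 24 hours, where citric-acid-crosslinked PVA/PVP stays whole. Your conditions need their own check. Keep the pair if the tablet dissolves and every needle survives. If tips detach, move to PVA/PVP and retest.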